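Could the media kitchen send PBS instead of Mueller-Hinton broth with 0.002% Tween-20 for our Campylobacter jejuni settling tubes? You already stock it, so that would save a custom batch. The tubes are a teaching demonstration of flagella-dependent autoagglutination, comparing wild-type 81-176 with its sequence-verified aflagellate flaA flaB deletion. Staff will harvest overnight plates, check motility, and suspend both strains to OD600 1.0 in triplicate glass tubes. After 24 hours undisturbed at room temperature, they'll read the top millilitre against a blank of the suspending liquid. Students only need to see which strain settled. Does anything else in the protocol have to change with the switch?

Moving to PBS removes nutrients and a trace of detergent from both sets of tubes. The strains still share the same harvest, starting density, glassware and temperature, so the switch matters only if it erases the flagellar effect or makes one strain clear for some other reason.

Loss of nutrients is unlikely to do either. Campylobacter jejuni does not grow at room temperature, even in broth, so the demonstration never depended on multiplication. Cells may lose motility and viability over a day in buffer, but autoagglutination depends chiefly on contacts between glycosylated flagellar filaments, which are already present at harvest. PBS supplies a near-neutral pH and enough salt to screen surface charge, and it is a conventional liquid for this assay. The motility check on fresh cells already guards against a wild-type culture that has lost its flagellar function.

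Without Tween, somewhat more material might stick to the glass, and the flagellated strain might stick more. At an OD600 of 1.0, however, the walls can hold only a small share of the suspended cells, and any such loss would run in the same direction as the expected clearing. Removing a surfactant is also more likely to favour clumping than to prevent it. The mutant could settle a little under gravity, but single cells this small sink far more slowly than aggregates, so it should remain visibly turbid. Starvation or rounding could shift its absorbance modestly, which would matter for precise rates but hardly for distinguishing a cloudy tube from a cleared one with a pellet.

The optical background also changes, since broth is amber and PBS is colourless. The protocol already specifies a blank of the suspending liquid, so that difference is handled as written, and a colourless liquid should make the result easier for students to see.

The kitchen can send the stock PBS. Staff should use it for both suspensions and the blank, and nothing else in the protocol has to change.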